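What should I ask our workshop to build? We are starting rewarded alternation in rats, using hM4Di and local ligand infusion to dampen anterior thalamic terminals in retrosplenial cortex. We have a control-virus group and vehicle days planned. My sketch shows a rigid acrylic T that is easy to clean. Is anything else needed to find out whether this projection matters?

Ask for a symmetrical cross on a turntable, with a barrier to make the T. Cleaning tackles only smell, and partly inhibited rats can hide a deficit by using seams and scuffs.

Plan stationary sessions plus sessions where you turn the maze between sample and choice, mixing quarter and half turns unpredictably in both directions. Reposition the barrier so the start stays put in the room, and bait the side of the room opposite the sample. Arm features then stop predicting food. Practice this for at least four drug-free sessions before testing, so novelty doesn't confound the result.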